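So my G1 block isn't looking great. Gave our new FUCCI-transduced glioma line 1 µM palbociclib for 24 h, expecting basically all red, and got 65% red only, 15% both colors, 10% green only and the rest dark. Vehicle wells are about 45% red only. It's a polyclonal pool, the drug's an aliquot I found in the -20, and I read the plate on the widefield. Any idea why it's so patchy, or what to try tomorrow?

My bet is a real but incomplete arrest, because 24 h is short for many glioma lines. Going from 45% to 65% red suggests the drug is doing something, and the number to watch is the 25% that still have green. In order, I'd consider these:

1. They need longer. Cells already past the restriction point have to finish the cycle before arresting, and glioma lines often take 30 to 50 h to double. Read again at 48 and 72 h.

2. The aliquot is weak. Its age and concentration are unknown, and palbociclib can precipitate from DMSO. Make fresh stock, following the solubility guidance for your salt form.

3. The pool is muddying the count. Dark cells may have lost or silenced a reporter, especially if the colors came on separate viruses, although newborn cells are briefly dark too. Count against Hoechst, set thresholds on untransduced cells and check for bleed-through. Sorting double-positive cells from a growing culture gives you a pool with both reporters.

4. Some cells are resistant. Palbociclib needs functional RB, and RB loss or high cyclin E lets cells escape. Look up the line's RB1 status or blot for total RB.

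Tomorrow, reread the current plate if it's still in drug. Then set up vehicle, the old aliquot at 1 µM, and fresh drug at 0.25, 0.5, 1 and 2 µM, sparse enough that controls won't reach confluence. Include RPE-1 or MCF-7 as a sensitive control if you can. At 24 and 48 h, image live, then give replicate wells 10 µM EdU for an hour and detect it in far-red.

If fresh drug beats old, bin the aliquot. If EdU drops to a few percent, you have your block, whatever the colors say. If it stays high at 48 h while the control line arrests, suspect resistance. Going above 2 µM mostly adds off-target effects, so try a double thymidine block if G1/S would do, or switch lines.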